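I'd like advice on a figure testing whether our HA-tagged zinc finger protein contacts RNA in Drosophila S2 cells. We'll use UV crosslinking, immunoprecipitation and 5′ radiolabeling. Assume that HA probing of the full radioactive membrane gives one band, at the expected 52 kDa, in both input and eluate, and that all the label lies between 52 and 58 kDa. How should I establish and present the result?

Make sure the signal disappears in both untagged cells and tagged cells given no UV. Those comparisons show that the radioactivity depends on your protein and on crosslinking. Process equal amounts of extract in parallel, run the samples on one gel and use the same exposure. Check that HA recovery is similar with and without irradiation, so that an empty control lane means something.

Interpretation takes more work when label follows a minor tagged species away from the main band. That species needs its own assessment and a check for cleavage in the extract. You have one HA band with all the label at or just above it, as expected for a protein carrying short RNA remnants. There is no reason to add lysis comparisons or to discuss subpopulations.

Present the full autoradiograph beside the HA image, with size markers aligned, and repeat with an independent culture as you normally would. If both controls are clear, conclude that the protein crosslinks to RNA in S2 cells.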